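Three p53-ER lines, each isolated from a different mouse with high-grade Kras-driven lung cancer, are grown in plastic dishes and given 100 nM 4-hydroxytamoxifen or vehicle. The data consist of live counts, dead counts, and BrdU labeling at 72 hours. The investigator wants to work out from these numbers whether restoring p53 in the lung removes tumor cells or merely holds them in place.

Start with what produces each number. Live counts fall below vehicle through either arrest or death, so killing needs its own measure: f = dead / (live + dead). Some cells die anyway, so the relevant quantity is Δ = f(treated) − f(vehicle).

For p53 to raise Δ, it must be active in cells whose conditions permit it to trigger death. Thus Δ belongs to the line and its culture format together. These lung tumor cells can give Δ near zero on plastic despite undergoing apoptosis in Matrigel and in tumors. More dishes would only estimate the misleading value more precisely.

It follows that the primary measurement should be Δ in 3D. Establish Matrigel colonies for 48 hours, treat for 72, and obtain the monolayer Δ concurrently. Extraction can remove dead cells from the count, so stain intact gels with calcein AM and ethidium homodimer. A positive Δ indicates apoptosis when cleaved caspase-3 also increases and fusion-free cells are unaffected.

The size of this bias is unestablished, and laboratories report differing outcomes. Test it by comparing the two Δ values for every line.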